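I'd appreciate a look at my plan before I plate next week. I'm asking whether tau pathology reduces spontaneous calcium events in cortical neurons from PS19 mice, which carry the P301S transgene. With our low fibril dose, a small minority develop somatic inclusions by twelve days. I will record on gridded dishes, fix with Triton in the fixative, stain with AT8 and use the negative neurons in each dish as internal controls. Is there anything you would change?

Stain a seeded and an unseeded set of PS19 dishes without extraction first. Use detergent-free 4% paraformaldehyde, permeabilise afterwards, and label with AT8 and a neuronal marker. Triton in the fixative can remove widespread seed-induced staining, making affected neighbours look clean and shrinking your effect. Support for this is limited, and labs disagree on whether seeding alters activity, so let your own cultures decide.

If AT8 separates the sets, fix recorded dishes likewise and reserve extraction for sister dishes. Start with thresholds at the unseeded 95th to 99th percentiles for somatic intensity, neuritic intensity and puncta density, then check other cutoffs. Blind to activity, sort neurons into inclusion-bearing, early-pathology and apparently unaffected groups, and compare them within dishes.

If AT8 is strong with or without seeds, use MC1, pFTAA or extraction and score only whether inclusions are present.

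Either way, record seeded and unseeded cultures of both PS19 and wild-type neurons. Trust your internal controls only if they function like unseeded PS19 cells. A shortfall could reflect missed pathology or network effects.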